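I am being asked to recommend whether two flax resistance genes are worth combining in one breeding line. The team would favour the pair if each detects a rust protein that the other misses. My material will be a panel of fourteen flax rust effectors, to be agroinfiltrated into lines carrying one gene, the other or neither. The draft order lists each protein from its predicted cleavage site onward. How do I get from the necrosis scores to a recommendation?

A rushed table could make two complementary genes look redundant. If the one effector that distinguishes them is inactive as cloned, I will see matching profiles and argue against a useful cross.

The draft order leaves me open to that. In flax, deleting the predicted signal peptide can take away most or all of a real rust effector's necrosis. Switching everything to full length would not rescue the design, because another effector can show up only with the peptide deleted. So I need both, which makes twenty-eight constructs.

I should also scan the prediction lengths. Anything well past 30 residues gets a stepped series of smaller deletions, plus the cut a second program suggests. I'll keep to one 35S backbone, give truncations an in-frame start codon and preserve the stops.

At 8–10 days, I'll credit a gene with detecting an effector whenever any version causes necrosis in its line and spares the line with neither gene. I'll recommend the cross if that combined table gives each gene at least one effector of its own.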